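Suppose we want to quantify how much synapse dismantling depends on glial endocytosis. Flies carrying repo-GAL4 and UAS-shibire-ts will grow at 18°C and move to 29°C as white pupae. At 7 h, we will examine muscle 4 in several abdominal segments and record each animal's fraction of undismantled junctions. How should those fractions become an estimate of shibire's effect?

Each experimental pupa inherits both a driver and an effector, so its score includes whatever the driver stock contributes independently. Let E be the mean fraction in these animals, D the mean with only the driver, and U the mean with only UAS-shibire-ts. The customary contrast splits into two terms:

E − U = (E − D) + (D − U).

The first term is the arrest gained by adding shibire to the driver. The second arises with no driven shibire at all. Thus E − U gives the desired answer only when D is close to U.

Here it is not. U is nearly normal, but D is 0.5 or more, so the second term can make up most of the total.

Since E cannot exceed 1, E − D cannot exceed 1 − D, which is at most 0.5. Complete arrest therefore hides the full size of any glial contribution.

Finally, D cannot be recovered from E and U. Cross each parental line to the same background strain when you first set up the experimental cross, treat all three alike, and score blind. Report all three means, and use E − D as the estimate.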